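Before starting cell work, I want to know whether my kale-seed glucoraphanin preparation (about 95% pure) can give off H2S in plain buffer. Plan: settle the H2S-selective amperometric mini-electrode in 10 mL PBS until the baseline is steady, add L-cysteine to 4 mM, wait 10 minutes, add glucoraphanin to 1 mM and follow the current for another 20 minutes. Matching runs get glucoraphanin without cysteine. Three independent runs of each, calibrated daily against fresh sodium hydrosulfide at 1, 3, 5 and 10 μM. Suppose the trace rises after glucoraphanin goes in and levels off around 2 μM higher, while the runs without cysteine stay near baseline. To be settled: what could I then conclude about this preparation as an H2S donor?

I could conclude that the preparation releases H2S in PBS when cysteine is present, reaching about 2 μM from 1 mM glucoraphanin, with little or no detectable release on its own.

Could the cysteine itself be responsible? At 4 mM it can give a small electrode response or a trace of sulfide, but it goes in ten minutes earlier, so its contribution is already visible in the trace I measure from. A direct response would appear promptly, and steady decomposition would give a slope starting before the second addition. Neither explains a new rise that follows glucoraphanin and then levels off in three independent runs. The cysteine-free runs also show that the preparation doesn't simply trigger the electrode.

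Daily hydrosulfide standards bracket the signal, so the concentration is reasonably grounded. The plateau is about 0.2% of the glucoraphanin concentration and reflects release balanced against oxidation and escape, so it isn't a total yield. I'll describe the preparation as a modest, cysteine-dependent H2S donor in buffer and proceed to cells.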